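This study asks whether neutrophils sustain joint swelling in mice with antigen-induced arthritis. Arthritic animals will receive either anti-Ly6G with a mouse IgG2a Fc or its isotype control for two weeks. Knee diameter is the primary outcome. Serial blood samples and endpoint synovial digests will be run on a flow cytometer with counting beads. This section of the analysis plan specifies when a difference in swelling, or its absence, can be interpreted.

We will test for monocyte gains as well as neutrophil loss before interpreting swelling. Murinized anti-Ly6G can clear neutrophils while raising monocytes, which could conceal or create an effect. The evidence is limited and comes from skin, so joints need their own check. Gating without Ly6G, we will calculate depleted-to-isotype ratios, with confidence intervals, for cells per microliter of blood and per knee. If monocytes rise, we will repeat with another regimen, such as the less efficient rat 1A8 against its own isotype. Conclusions will wait until that regimen demonstrably reduces synovial neutrophils substantially and leaves monocytes unchanged.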